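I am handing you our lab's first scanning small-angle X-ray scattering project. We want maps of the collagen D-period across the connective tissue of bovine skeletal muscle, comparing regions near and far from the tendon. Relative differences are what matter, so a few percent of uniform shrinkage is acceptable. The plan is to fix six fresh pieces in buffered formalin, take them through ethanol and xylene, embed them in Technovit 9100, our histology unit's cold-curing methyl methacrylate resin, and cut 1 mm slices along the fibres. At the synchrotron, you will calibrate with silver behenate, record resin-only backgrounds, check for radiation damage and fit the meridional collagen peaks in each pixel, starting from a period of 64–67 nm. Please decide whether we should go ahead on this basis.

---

Shrinkage is the obvious cost of this preparation, but you can tolerate a uniform change. Regions might shrink unequally, although that only matters once there are peaks to compare. Calibration and beam damage are already covered, and a millimetre of resin transmits hard X-rays well. That leaves me asking whether embedded muscle will still give the signal we intend to fit.

Methyl methacrylate embedding is chiefly a bone technique, and it suits scattering from bone because mineral is far more electron-dense than either collagen or plastic. Your tissue has no mineral. Its low-order meridional peaks arise largely because the overlap zones of each fibril contain more protein than the gap zones, where water fills the remaining space. Their strength therefore depends on what replaces that water.

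From approximate known values, protein has 0.44 electrons per cubic ångström, water has 0.33 and the cured resin has 0.38 to 0.39. Full infiltration would thus roughly halve the contrast and cut intensity to a quarter. Dehydration and polymerisation may also disorder the repeat and weaken the peaks further. Dense tendon might survive that loss, but the thin connective sheets in muscle will occupy only a small part of the beam path. Subtracting a resin background cannot restore missing contrast.

Formalin should help preserve the structure, and incomplete infiltration might leave some contrast, so I cannot say that the peaks will vanish. I do think the risk is substantial. It is probably greatest far from the tendon, where collagen is sparse, and a fit started at 64–67 nm could return plausible numbers from noise there. We would then mistake a difference in detectability for a difference in period.

I would not go ahead with embedding. We should fix the six pieces, cut the slices wet and scan them sealed in buffer between thin windows. Before the main session, I would test one such slice from the region far from the tendon, at the intended beam size and exposure, and start mapping once individual connective tissue pixels show clear collagen orders.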